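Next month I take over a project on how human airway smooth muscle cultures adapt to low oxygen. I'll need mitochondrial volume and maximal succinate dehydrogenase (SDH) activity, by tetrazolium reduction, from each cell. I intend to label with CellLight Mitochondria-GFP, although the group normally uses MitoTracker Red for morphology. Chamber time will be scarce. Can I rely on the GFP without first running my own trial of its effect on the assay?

Yes, I can. This is the cell type and the assay in which matrix-targeted GFP is known to make no detectable difference to activity. What I need to avoid is routine MitoTracker Green loading (200 nM for 15 minutes), which lowers the maximal rate in these cells even when they are washed extensively and given an artificial electron carrier.

Preparation takes three days. I'll use the manufacturer's dose in growth medium for 24 hours at 37 °C, rinse with PBS, and follow with 48 serum-free hours. Around 40% of cells will stay unlabelled, so I'll allow for that when choosing fields.

For each evenly labelled cell, I'll deconvolve and threshold a stack of 0.5 µm slices and express mitochondrial volume as a fraction of cell volume. Its SDH rate, taken from the linear rise in optical density at 570 nm, gets divided by that fraction.

I can't borrow the group's Red images as my normal-oxygen baseline, because GFP's higher volume densities could masquerade as adaptation. I'll label both oxygen groups with GFP and start the main experiment.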